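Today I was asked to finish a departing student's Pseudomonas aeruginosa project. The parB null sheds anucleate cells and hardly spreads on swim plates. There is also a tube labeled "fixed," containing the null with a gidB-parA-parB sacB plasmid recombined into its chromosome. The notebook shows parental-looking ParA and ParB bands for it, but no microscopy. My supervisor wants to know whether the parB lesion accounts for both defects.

I cannot trust that label on the strength of a blot. This is an integrant, and even segregation may remain faulty with both proteins apparently normal. The precedent is only one allele in one strain, so I will still examine it, but my answer must come from a restored native locus. I will plate on sucrose, then confirm loss of vector, duplication and null allele by PCR and sequencing. Next I will compare motility and at least 5,000 cells per strain in matched parent, null, integrant and revertant cultures. If the revertant recovers, the replaced region is responsible.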